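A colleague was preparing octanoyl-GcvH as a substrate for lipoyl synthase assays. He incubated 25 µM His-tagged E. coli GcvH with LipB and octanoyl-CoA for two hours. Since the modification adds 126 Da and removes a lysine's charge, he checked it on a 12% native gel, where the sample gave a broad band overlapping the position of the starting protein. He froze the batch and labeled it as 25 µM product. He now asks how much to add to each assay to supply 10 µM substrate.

The volume cannot be calculated yet, because the label assumes complete conversion and overlapping bands do not establish that. The most useful change is to rerun the material on 12% SDS-PAGE, where octanoyl-GcvH moves visibly ahead of the apo protein.

His choice of gel was understandable, since 126 Da is under 1% of this 16 kDa protein. However, small acidic proteins bind SDS poorly, which makes predictions from mass unreliable. For this pair, a 12% SDS gel gives more distinct bands than a 12% native gel. The reason for the faster migration is unproven, and whether a denser native gel would serve is an open question.

He should thaw a small portion and add SDS loading buffer to 1× final. Beside it he should load apo-GcvH, a no-enzyme incubation, and a mixture of apo protein with his batch. The load and run length need adjusting until that mixed lane shows two clean bands. The band level with the apo control is unreacted protein, and the band beneath it is the product. He should not dismiss it as a degradation fragment or try to identify it from the ladder. An intact mass measurement will confirm the addition.

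Next, he should measure both bands in the batch lane, excluding LipB, and calculate f = lower / (upper + lower). Because the shift is established as a qualitative test, this number needs calibration with known mixtures of the two forms. He can also check it by C18 HPLC at 220 nm, where the apo form elutes first in an acetonitrile gradient.

The usable substrate concentration is then f × 25 µM, and the volume to add is the assay volume multiplied by 10/(25f). If a substantial upper band remains, he should continue the reaction with fresh enzyme and donor, then measure again before relabeling the batch.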